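A raised white ring sometimes forms in a yeast lawn beside a toxin-producing colony. Its cells have elongated. Yet clearing, death staining and colony counts can all report no response, because each asks only whether cells stopped growing or died.

Now take resting cells recovering from a DNA-damaging drug. In certain mutants, two stained markers of broken DNA disappear while the breaks remain, possibly because the signalling pathway behind both is impaired. In each example, several witnesses have one blind spot.

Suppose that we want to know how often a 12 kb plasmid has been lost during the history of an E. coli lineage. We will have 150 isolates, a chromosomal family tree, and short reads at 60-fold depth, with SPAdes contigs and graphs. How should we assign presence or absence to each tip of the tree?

You might search the contigs and then consult the graph. But those are our two markers, and graph simplification is their common pathway. Each carrier that they miss could become an evolutionary loss that never happened.

And SPAdes does sometimes remove a whole plasmid from both, even when the reads could reconstruct it. The yeast worker needs a new observation, but you already own the evidence. Before marking any tip absent, map its reads to the plasmid and its assembly together. Look for coverage along nearly the entire plasmid, at a relative depth like that of known carriers. Hits confined to mobile elements don't count. Leave doubtful tips unscored until you have run PCR on the sequenced extract.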